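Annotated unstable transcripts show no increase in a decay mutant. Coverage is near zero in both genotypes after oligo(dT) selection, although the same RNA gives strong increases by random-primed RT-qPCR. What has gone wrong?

The oligo(dT) selection has most likely discarded your transcripts. Many unstable RNAs have no poly(A) tail, or only a short one added by TRAMP, and are captured poorly. Random priming needs no tail, which explains why the same RNA shows the increase by qPCR. With almost no reads in either genotype, the sequencing can't tell you whether they changed.

The quickest check is random-primed RT-qPCR on equal proportions of the input, bound and unbound fractions from a small oligo(dT) selection of mutant RNA. Use a stable mRNA as the capture control. If it binds while your targets stay in the flow-through, you have your answer. Include no-RT controls, because DNA also amplifies with these usually intronless targets.

I'd then remake the libraries from the same RNA using rRNA depletion and a stranded, random-primed kit. Use 100 ng to 1 µg of DNase-treated RNA, depletion probes suited to your organism and at least three replicates. Around 20 to 30 million read pairs per sample is a reasonable start for yeast, or 50 million or more for mammalian cells. For targets under about 200 nucleotides, make sure the cleanups retain short RNA. Spike-ins help if you expect widespread accumulation, although correcting for changes in total RNA per cell requires adding them by cell number before extraction.

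If the targets do bind the beads, look at the analysis. View the qPCR amplicon positions in IGV with multimapping reads retained, and check the assembly and strand setting. Reads that are visible there but missing from the counts point to annotation or filtering, which you can fix without resequencing.

If you need precise 3′ ends, deplete rRNA and add tails in vitro with E. coli poly(A) polymerase before 3′-end sequencing. For just a handful of transcripts, your RT-qPCR with biological replicates and clean controls may be all you need. The existing libraries remain useful for polyadenylated mRNAs.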